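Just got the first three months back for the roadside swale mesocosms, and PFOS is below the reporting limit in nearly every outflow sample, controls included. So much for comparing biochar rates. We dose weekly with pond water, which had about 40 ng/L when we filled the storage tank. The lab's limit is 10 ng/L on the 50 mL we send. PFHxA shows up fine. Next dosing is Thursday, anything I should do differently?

My best bet is that much less than 40 ng/L is reaching the mesocosms. PFOS is lost to tank walls, biofilm and settled solids far more readily than PFHxA, and your figure dates from filling. Before Thursday, sample the tank and the end of the dosing hose, plus fresh pond water, and ask for a quick turnaround. If the tank is low, clean it and refill more often. If only the hose sample is low, switch to a short HDPE line.

If the inflow is still near 40 ng/L, the soil is probably retaining the PFOS. That is quite plausible after only about thirteen doses, even without biochar, and breakthrough could take many more months. Finding PFOS concentrated in the top few centimetres of a control, compared with unused soil, would support this. Plug the core hole afterwards. Any drained sand beneath the soil can also hold PFOS at its air-water interfaces, so extract it with its pore water when you dismantle the units.

Either way, your reporting limit hides any removal above 75%. On Thursday, collect the whole outflow from each unit, record its volume, mix it and send 250 to 500 mL in HDPE, along with an inflow sample and a field blank. Check first that the lab can extract the whole bottle and rinse it with methanol, which recovers PFOS from the walls. That should bring the limit to about 1 to 2 ng/L.

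Keep the dose unchanged this week. If the controls are still below the lower limit, consider spiking every unit's feed to around 1 µg/L just before dosing, provided you can capture and dispose of the outflow, and treat that as a new phase. Otherwise, rank the biochar rates with small spiked columns or batch sorption tests.

The three months aren't wasted, because PFHxA may already separate the treatments. Also ask the lab for estimated PFOS values between the detection and reporting limits, which could show early breakthrough.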